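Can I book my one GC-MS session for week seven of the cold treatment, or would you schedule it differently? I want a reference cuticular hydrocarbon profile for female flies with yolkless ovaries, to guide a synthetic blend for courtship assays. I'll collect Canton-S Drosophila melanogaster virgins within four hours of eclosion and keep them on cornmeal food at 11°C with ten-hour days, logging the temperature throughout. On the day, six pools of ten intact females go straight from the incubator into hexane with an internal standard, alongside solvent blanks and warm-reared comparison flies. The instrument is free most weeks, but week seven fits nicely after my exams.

The reference profile depends on the ovaries being yolkless on the day of extraction, and the protocol infers that state from the rearing conditions. Newly eclosed females kept at 11°C under short days should largely arrest before vitellogenesis, but the arrest is shallow. Canton-S females can resume yolk deposition after roughly six to eight weeks even when the cold and photoperiod remain unchanged.

Suppose week seven yields a clean profile that differs from that of the warm-reared flies. Arrested females would give that result, but so would females that had resumed egg development and still carried the chemical effects of cold and age. Six pools could agree closely because each averages a similar mixture of the two states. Suppose instead that the profiles look alike. This could mean that ovarian arrest matters little to the hydrocarbons, or that many females had already left it. Extracts of intact flies cannot separate these readings, so the synthetic blend could copy the wrong state without any warning in the chromatograms.

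Several other explanations are already covered. Collection within four hours excludes mating and precedes appreciable yolk deposition. The temperature log would expose an incubator fault, although it cannot reveal spontaneous recovery. Direct transfer into hexane leaves no time for rewarming to reshape the profile, while the blanks and internal standard address contamination and recovery. Cold will influence the hydrocarbons in its own right, but that limits claims about their cause without spoiling a description of cold-arrested females.

Sampling very early carries a different risk, since the hydrocarbons of newly eclosed flies will turn over slowly in the cold. About three weeks allows time for that transition while remaining well short of likely recovery. The instrument is usually free, so only convenience favours waiting.

Book week three, shifting the collection date if the session needs to fall after the exams. The day before, dissect about twenty spare females from the same vials. If virtually all are yolkless, extract as planned; if several contain yolk, postpone the session and raise a fresh cohort.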